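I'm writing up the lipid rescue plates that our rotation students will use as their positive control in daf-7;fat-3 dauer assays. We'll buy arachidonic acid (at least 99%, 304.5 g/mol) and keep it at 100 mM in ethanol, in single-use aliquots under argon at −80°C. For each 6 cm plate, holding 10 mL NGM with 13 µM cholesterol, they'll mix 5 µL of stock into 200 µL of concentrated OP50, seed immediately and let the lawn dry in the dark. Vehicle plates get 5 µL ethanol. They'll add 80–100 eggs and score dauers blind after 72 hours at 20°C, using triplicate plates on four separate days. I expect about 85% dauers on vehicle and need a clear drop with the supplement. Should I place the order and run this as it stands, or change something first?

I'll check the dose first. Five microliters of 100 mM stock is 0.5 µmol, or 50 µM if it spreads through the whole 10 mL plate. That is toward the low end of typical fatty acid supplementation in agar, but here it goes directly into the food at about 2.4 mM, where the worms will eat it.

Being eaten is not the same as being absorbed, though, and that figure is reassuring only if enough reaches the tissues before the dauer decision. Arachidonate lies downstream of the missing FAT-3 desaturase, so it is a sensible thing to supply. What I have not justified is buying it as the free acid. That form can ionize, while a methyl ester is neutral but must be cleaved before use. I could argue for either, so chemistry alone won't choose.

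The answer is an empirical one, resting on a small amount of experimental data. At 50 µM, added to the food at seeding, the methyl ester lowers dauer formation in daf-7;fat-3 and the free acid has no convincing effect. Permeability is only the presumed cause, and I would not extend the comparison to other doses or delivery methods.

So I would change the reagent before ordering. I'll buy methyl arachidonate, dissolve it at 31.9 mg/mL in ethanol for a 100 mM stock, and store it under argon at −80°C as planned. Each plate still gets 5 µL in 200 µL of OP50. Since daf-7 remains mutant, I expect some dauers to persist, and I'll score a trial batch beside ethanol controls at 72 hours before calling it the students' positive control.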